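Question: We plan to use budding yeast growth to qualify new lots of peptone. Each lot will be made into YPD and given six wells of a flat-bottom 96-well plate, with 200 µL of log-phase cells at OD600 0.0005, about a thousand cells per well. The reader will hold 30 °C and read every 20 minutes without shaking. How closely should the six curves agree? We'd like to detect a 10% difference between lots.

Best answer: Consider what your instrument can see. It looks through part of each well, and nothing in your plan keeps the contents mixed. A partial view represents the whole only when the material is evenly spread. If it lies in scattered patches, the signal depends on how many happen to fall in view.

Your yeast will sink and divide where they land, and a thousand founders are few enough to form separate microcolonies. Counting statistics suggest about 3% variation, but that describes how many cells enter a well and leaves out where they grow relative to the beam. Expect visibly different curves from the same lot, and probably low readings too, as light slips between colonies. The spread has to be measured on your reader, but it could conceal a poor lot or make you reject a good one.

For the curves to agree, the settled cells need to form a continuous lawn. Raise the starting OD600 to about 0.01, based on a standard spectrophotometer reading. Keep the 200 µL and leave shaking off, since simple agitation can clump the cells. Before testing new peptone, use your current lot to try several densities around that value, with at least four wells each. Look at the well bottoms after a day, and adopt the lowest density that gives both a uniform lawn and overlapping curves.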